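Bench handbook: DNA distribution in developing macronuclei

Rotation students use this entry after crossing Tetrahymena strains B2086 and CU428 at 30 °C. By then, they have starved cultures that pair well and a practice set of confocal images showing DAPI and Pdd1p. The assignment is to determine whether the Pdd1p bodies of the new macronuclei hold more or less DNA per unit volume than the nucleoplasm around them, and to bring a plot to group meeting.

Base your answer on an anti-DNA antibody. It labels these bodies strongly even though DAPI leaves them dim, so DAPI alone makes probable enrichment look like depletion. The cause is unknown, and any other dye must first be checked against the antibody.

1. Fix cells 12–14 hours after mixing and select those with distinct Pdd1p foci. Confirm the timing with a short time course, because most bodies are gone by 15–18 hours.
2. Apply an antibody that binds double-stranded DNA regardless of sequence. Add anti-Pdd1p from a different host so the secondaries can distinguish them, and include DAPI for comparison.
3. Vary antibody dilution and permeabilization until body-to-nucleoplasm contrast is steady. A bright rim alone may mean that the antibody has not reached the interior.
4. Prepare DNase and RNase slides. Only DNase should remove the signal if it comes from DNA.
5. Prepare a slide without the DNA antibody, since bright Pdd1p staining could mimic enrichment through bleed-through or cross-reaction.
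6. Trace bodies in single confocal sections using only Pdd1p. Fill holes in DAPI-based nuclear masks, which can otherwise exclude the bodies.
7. Compute R = (body mean − background) / (nucleoplasm mean − background) for each DNA label over the same regions. Plot both to show the disagreement, expecting antibody values above 1 and DAPI values below 1.
8. On parallel slides, perform fluorescence in situ hybridization (FISH) for a repeated eliminated element, then immunostain Pdd1p. Overlap independently places that DNA in the bodies, although it reveals neither total DNA nor whether excision has happened.

Label the axis "relative staining," because antibody binding also reflects accessibility and DNA conformation. This procedure is suggested practice based on qualitative imaging, so run the controls yourself. No established factor corrects the DAPI values.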